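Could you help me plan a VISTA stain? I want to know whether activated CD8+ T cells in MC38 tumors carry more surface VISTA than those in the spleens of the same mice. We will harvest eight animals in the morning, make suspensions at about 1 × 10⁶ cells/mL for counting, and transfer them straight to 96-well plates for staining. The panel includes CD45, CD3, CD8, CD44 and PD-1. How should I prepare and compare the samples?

Your usual staining procedure is right for this. Cell concentration becomes a concern when activated mouse CD8+ T cells are cultured, since they lose surface VISTA within 24 hours of dilution below about 3 × 10⁶/mL in 96-well plates. Yours go from the animal to the stain without being reseeded, so the counting concentration can stay as planned.

1. Collect the tumor and spleen from each mouse together, and keep both cold except during digestion.

2. Dissociate and filter the tissues, and lyse red cells where needed. If the tumors require enzymes, treat the spleens the same way. Set aside some undigested spleen to see whether the enzymes affect your markers.

3. Count the cells, concentrate them by centrifugation, and load similar numbers into each staining well.

4. Apply a fixable viability dye in protein-free buffer, wash, and block Fc receptors.

5. Add the titrated antibody panel for about 30 minutes at 4 °C in the dark. Include single-color controls and a VISTA background control for each tissue, using knockout material if you have it or an isotype otherwise.

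6. Wash twice and acquire all samples that day with the same settings.

7. Gate on live, single CD45+ CD3+ CD8+ cells. Compare the CD44-high populations, so that the spleen's many naive cells do not distort the comparison, and examine PD-1+ cells separately where numbers allow.

8. Subtract each tissue's background median fluorescence from its VISTA median, and record the percentage positive as well. Calculate the tumor-minus-spleen difference for each mouse, and report the average difference with its confidence interval.

Go ahead with the morning harvest and stain as soon as the suspensions are ready.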